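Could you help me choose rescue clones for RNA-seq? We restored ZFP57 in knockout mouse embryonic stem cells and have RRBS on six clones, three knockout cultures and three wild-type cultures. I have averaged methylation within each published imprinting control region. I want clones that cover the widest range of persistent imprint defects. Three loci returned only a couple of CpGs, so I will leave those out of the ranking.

Recheck the boundaries before ranking or dropping anything. Published intervals can split or truncate an imprinted region, excluding nearly all its sequenced CpGs. At every locus, plot all covered sites, including gaps and 1–2 kb flanks. Where replicates show roughly 50% methylation in wild type and severe knockout loss, merge across gaps or extend edges, stopping when the pattern or coverage ends. Rescore every clone on those fixed intervals, including nonsignificant CpGs, and compare both rankings. Confirm any revision that changes your choice in independent lines, since reusing samples can exaggerate loss.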